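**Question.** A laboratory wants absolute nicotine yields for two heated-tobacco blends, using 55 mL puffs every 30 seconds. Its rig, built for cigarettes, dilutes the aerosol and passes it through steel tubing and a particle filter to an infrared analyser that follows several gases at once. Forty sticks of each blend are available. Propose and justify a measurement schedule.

**Model answer.** The analyte is dilute and reaches the detector only after contact with extensive surfaces that are assumed to do nothing. Such surfaces can retain molecules through many individually feeble interactions. In single-molecule fluorescence, for example, protein adhering to the observation well gives a signal that can be mistaken for binding to its target.

Here the surfaces are the tubing and filter, and retained nicotine goes missing from the measurement. With heated tobacco, the loss can grow from stick to stick, probably because condensate accumulates and absorbs nicotine. Peaks become smaller and later, although cigarettes may show no lag. Averaging a late plateau would understate yield, and running both blends without cleaning could make the second seem weaker.

The schedule should therefore rest on the earliest sticks through a clean path. For each blend, first run ten or more, recording yield and nicotine's peak time minus acetaldehyde's. Keep sticks from the first until drift begins. A reasonable but untested cutoff is a lag increase exceeding one measurement interval, or a yield drop exceeding twice the standard deviation of replicate first sticks. Then alternate blends in runs of that length, perhaps three or four sticks, with clean lines and a fresh filter each time. Integrate whole peaks, including tails, and report each blend's mean and spread across runs, with the cutoff.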